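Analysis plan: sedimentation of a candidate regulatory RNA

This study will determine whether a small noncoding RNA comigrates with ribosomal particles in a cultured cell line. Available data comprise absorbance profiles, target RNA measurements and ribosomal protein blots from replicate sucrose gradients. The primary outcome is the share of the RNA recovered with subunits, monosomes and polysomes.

Standard preparations, including mildly fixed ones, may understate this outcome because unstable complexes separate in transit. The provisional treatment will therefore be 2% formaldehyde for 10 minutes at room temperature, then quenching and sonication. Polysomes persist through sonication once fixed.

As this condition has not been widely validated, a pilot will span 0, 0.5, 1, 2 and 3%. Retention is defined as target in 40S and heavier fractions over total target. We will select the concentration at which retention stabilises or, failing that, the highest permitting efficient lysis. Reduced peak sharpness alone will not disqualify a concentration.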